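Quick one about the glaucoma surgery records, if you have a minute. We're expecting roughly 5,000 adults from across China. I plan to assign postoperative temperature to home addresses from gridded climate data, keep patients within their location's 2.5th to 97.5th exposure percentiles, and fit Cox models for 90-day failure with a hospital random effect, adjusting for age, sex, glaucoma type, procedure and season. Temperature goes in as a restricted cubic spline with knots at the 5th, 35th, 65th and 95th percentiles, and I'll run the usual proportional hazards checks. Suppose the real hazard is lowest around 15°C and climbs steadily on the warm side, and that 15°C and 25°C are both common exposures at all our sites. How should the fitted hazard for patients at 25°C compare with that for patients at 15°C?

The fitted hazard should be higher at 25°C than at 15°C, giving a hazard ratio above 1 with 15°C as the reference. How far above depends on the steepness of the real rise, and the width of the confidence interval will depend mostly on how many failures you have.

A four-knot restricted cubic spline is flexible enough to follow a curve that bottoms out and then climbs, so any extra risk on the cold side won't cancel the warm-side increase. The fitted minimum may land a few degrees from 15°C, but that is unlikely to reverse a comparison across ten degrees of steadily rising risk.

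I did wonder whether trimming at the 2.5th and 97.5th percentiles could distort the curve. It would matter if you wanted estimates for extreme temperatures, or if either comparison point lay at the edge of the retained data. Here, both are common at every site, and you're removing only about 5% of patients, on the basis of exposure. That shortens the range and nudges the knots inward, but it leaves the risk among patients at 15°C and 25°C unchanged. Having both temperatures well represented at each site also means the contrast doesn't rest on comparing northern hospitals with southern ones.

Go ahead as planned, and report the adjusted hazard ratio for 25°C versus 15°C, with its 95% interval, alongside the plotted curve.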